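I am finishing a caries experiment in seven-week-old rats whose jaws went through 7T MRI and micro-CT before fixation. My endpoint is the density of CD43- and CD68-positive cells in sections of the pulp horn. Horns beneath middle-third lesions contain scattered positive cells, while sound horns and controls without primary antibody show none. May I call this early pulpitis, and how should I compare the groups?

Sound horns in young rats are normally bright on T2-weighted MRI, which misleads people who diagnose early pulpitis from that signal. Your endpoint is stained inflammatory cells, and your sound horns have none, so the ordinary interpretation holds.

Count each marker on coded sections at matching levels, divide by the horn area examined, and average within each rat. Compare the carious and sound groups with the animal as the unit. A sparse infiltrate beneath these lesions supports early pulpitis, and you can report it that way.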